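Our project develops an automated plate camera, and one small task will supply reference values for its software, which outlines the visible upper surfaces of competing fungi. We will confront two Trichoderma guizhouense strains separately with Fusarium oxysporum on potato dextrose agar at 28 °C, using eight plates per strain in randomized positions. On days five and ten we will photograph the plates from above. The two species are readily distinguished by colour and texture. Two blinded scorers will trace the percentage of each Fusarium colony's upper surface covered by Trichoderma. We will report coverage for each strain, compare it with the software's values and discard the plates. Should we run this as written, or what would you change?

Dual culture on agar was devised to show how two fungi behave when they meet, and scoring it from above relies on colonies that spread across a flat surface and look different. Both conditions hold here. Potato dextrose agar at 28 °C suits both species, and colour and texture are stated to separate them readily.

The strongest general objection to this assay is that overgrowth does not establish killing. Fusarium can remain alive beneath a Trichoderma mat, and the two can interact within the agar where no overhead camera sees them. That would undermine a claim about biocontrol, but none is being made. The software outlines visible upper surfaces, and the scorers trace those same surfaces. Viability tests, reverse photographs or molecular quantification would measure something the camera is not meant to report, so discarding the plates loses nothing required.

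Tracing becomes less certain where Trichoderma is sparse or obscures the Fusarium margin. However, people and software work from the same photographic evidence, and two blinded scorers will expose how much of that boundary is a matter of judgement. Sporulation will change the appearance between days five and ten, which usefully exercises the software at two stages. One strain might cover nearly everything by day ten, but that remains a valid reference value, and the earlier day and second strain provide opportunities for partial coverage.

Nor do I find a weakness in the layout. Randomized positions protect the strain summaries against incubator gradients, and sixteen plates yielding thirty-two images are proportionate to a small reference task. Monoculture controls would be needed to calculate growth inhibition, but coverage is measured within each plate and needs no such baseline.

Run it as written. I am confident that the design supplies suitable reference values for visible surface coverage, which is the quantity the software measures and the only one you intend to report.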